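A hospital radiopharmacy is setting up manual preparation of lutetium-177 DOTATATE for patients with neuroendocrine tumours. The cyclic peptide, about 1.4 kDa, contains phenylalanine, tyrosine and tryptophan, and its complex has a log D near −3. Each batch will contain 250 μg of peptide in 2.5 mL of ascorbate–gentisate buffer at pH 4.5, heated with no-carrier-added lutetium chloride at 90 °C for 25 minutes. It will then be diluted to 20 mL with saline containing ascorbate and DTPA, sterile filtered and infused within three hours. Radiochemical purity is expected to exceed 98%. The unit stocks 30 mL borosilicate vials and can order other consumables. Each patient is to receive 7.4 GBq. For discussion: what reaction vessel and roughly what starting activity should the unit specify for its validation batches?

The usual arrangement is a sealed borosilicate vial and a modest excess of activity, so the issue is whether anything here would cause unusually large losses. Adsorption is one candidate, since peptides with aromatic residues can stick to vessels and filters. However, a complex with a log D near −3 is very hydrophilic, and 250 μg in 2.5 mL is 100 μg/mL, well above the trace concentrations at which surfaces take a large share. Free lutetium can bind to glass as it hydrolyses, but pH 4.5 keeps it soluble while DOTA captures it. Neither gives a reason to order plastic or coated vessels.

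Metal contamination could matter if the chelator were barely in excess. The peptide amounts to about 175 nmol, whereas 8 GBq of no-carrier-added lutetium, at a typical 3 to 4 GBq/μg, is about 11 to 15 nmol. That excess of more than tenfold should cover the little that clean pharmaceutical glass releases in 25 minutes at 90 °C. Radiolysis is a real process at roughly 3 GBq/mL, but it is already addressed by ascorbate and gentisate during heating, further ascorbate on dilution and prompt infusion. The 30 mL vial also allows dilution to 20 mL in place, saving a transfer.

Only routine losses remain. With a half-life of 6.65 days, decay over about four hours of preparation and holding costs under 2%. Assuming a typical 5 to 8% for residues in the vial, filter and lines plus quality control samples, delivering 7.4 GBq requires about 7.9 to 8.2 GBq at the start. Purity above 98% calls for no meaningful further allowance.

The unit should specify its stock 30 mL borosilicate vials, sterile and sealed, with about 8 GBq at the start of labelling for each single-patient batch. Confidence in the vessel is high, and the recovery measured in the validation batches is unlikely to move the activity by more than a few hundred MBq.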